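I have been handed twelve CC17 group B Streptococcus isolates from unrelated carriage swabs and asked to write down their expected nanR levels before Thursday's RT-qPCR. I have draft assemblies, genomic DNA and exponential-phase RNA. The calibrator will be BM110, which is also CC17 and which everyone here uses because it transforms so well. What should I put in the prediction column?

My first thought is "same as BM110", but that easy transformation bothers me. BM110 lacks SagCOH1II, a restriction-modification system found in about nine in ten CC17 isolates. It destroys incoming DNA, and its methylation just upstream of nanR raises transcription. So BM110 expresses nanR like a deletion mutant, despite sharing the lineage's core genome.

Since 12 × 0.9 is about 11, I will predict roughly eleven isolates above BM110, with any noncarrier similarly low.

To say which ones, I need to search the assemblies for intact system genes and the upstream recognition motif. Then I will digest the DNA with an enzyme blocked by that methylation. Carriers should resist, while BM110 should be cut.

Direction won't settle my dilutions, so I will run a cDNA series on one carrier and BM110. An F-fold increase lowers Cq by log2(F) at full efficiency. Both controls go on every plate, and I will compare normalized expression by carriage, with isolates as replicates.

Evidence from natural CC17 noncarriers is thin. If mine don't sit near BM110, I need another explanation.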